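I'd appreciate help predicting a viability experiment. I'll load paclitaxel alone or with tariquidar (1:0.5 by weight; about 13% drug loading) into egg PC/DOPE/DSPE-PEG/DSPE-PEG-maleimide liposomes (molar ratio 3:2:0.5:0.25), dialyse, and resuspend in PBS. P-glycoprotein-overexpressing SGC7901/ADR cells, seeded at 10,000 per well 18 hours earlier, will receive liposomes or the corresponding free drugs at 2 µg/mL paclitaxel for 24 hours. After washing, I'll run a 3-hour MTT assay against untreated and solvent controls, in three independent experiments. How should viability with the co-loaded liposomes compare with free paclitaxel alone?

The MTT assay was developed for cultured cells exposed to soluble agents, and it assumes that the vehicle is harmless and that formazan tracks living cell number. Liposomes could violate the first assumption, and a solvent control would not reveal it. However, 3 µg/mL total drug at 13% loading means only about 20 µg/mL lipid. These neutral and PEGylated lipids are generally tolerated at much higher concentrations, and the maleimide, at roughly 1 µM, is too dilute to cause much thiol stress. Carrier toxicity is unlikely to explain a substantial difference.

Lipid uptake or P-glycoprotein inhibition could also alter MTT handling. Washing removes extracellular material, and any remaining effect should be small beside that of restoring paclitaxel sensitivity.

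The doses correspond to about 2.3 µM paclitaxel and 1.5 µM tariquidar. Tariquidar inhibits P-glycoprotein at tens of nanomolar, so even partial release should sharply reduce the efflux that protects these cells.

Viability should therefore be clearly lower with the co-loaded liposomes than with free paclitaxel alone, mainly because tariquidar increases paclitaxel retention. Killing will probably be incomplete at 24 hours, since mitotically arrested cells still reduce MTT. The free drug combination should also work well, and that comparison will show whether encapsulation adds anything.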